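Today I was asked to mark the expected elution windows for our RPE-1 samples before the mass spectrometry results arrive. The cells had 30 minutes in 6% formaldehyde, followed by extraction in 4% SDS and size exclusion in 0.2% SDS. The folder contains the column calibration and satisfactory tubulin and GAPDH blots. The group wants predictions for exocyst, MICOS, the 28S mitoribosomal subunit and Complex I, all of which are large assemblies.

The 28S subunit sits in the matrix and Complex I projects into it, while my blots vouch only for the cytosol. Even this much formaldehyde may leave both too sparsely linked to survive SDS. I will mark exocyst and MICOS early, but place 28S proteins and most Complex I proteins late, at their individual monomer masses. The basis is thin, so I will request blots of unheated extract for both, plus a native separation. If they are intact only natively, I will suspect inadequate crosslinking and use the native data.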